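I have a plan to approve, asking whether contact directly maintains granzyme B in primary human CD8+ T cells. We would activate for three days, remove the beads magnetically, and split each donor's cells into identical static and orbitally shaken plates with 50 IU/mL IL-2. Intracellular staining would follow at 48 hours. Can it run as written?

Most people would ask whether shaking knocks cells off their beads, but those are gone before the split.

What bothers me is trusting an induced state to persist while we alter the conditions that may sustain it. If it ebbs, everything downstream ebbs too. Granzyme B rises with activation, so a general decline in the shaken plate could pass for a direct requirement for contact.

In preactivated CD4+ cells, gentle agitation can lower CD25 and ICAM-1 even with IL-2 present, perhaps by dispersing clusters. That evidence comes from rocking, and other labs' results are mixed. For CD8+ cells on an orbital shaker, I have only a suspicion to test.

I'll add both markers at the split and at 48 hours, comparing intensity on live single cells within donors, and inspect clustering and viability. A lowered baseline should give negative log2(shaken/static) values. If it does, I'll report the granzyme difference as reflecting motion, contact and activation together, and ask for static wells with LFA-1 blocked before we credit contact.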